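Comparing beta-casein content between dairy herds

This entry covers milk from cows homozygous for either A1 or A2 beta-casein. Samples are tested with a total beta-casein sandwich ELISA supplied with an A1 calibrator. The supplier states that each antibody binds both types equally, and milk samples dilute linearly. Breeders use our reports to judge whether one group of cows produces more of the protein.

The calibrator is A1, yet some samples contain only A2. Equal binding by individual antibodies does not guarantee equal detection after capture. Related proteins can be misread severalfold, possibly through changes in epitope shape or access. Whether this kit is affected must be tested.

1. Purify both types from the corresponding milk by one process and quantify them by A280. This supplies concentrations independent of antibodies.
2. Run both series on one plate in matched matrix, fit four-parameter logistic curves and check parallelism. Parallel curves alone are insufficient, because a constant bias preserves them.
3. Compute r = A2 concentration read against A1 / known A2 concentration. This is the decisive check, and only a value within tolerance of one permits a common calibrator.
4. Otherwise, calibrate each genotype with its own protein. Divide archived A2 results by r only if it is stable across dilutions, since one factor cannot fix a varying error.
5. Confirm spike recovery at about five levels over several days before reporting herd differences, so that breeding choices rest on accurate amounts.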